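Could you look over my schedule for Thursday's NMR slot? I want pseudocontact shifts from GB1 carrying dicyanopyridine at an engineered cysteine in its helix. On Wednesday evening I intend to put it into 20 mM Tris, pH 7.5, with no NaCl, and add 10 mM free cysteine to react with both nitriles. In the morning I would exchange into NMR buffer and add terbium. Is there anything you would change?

Change Wednesday's reaction, or you will arrive on Thursday with neither nitrile converted. Adding 300 mM NaCl alone gets you only one by morning. The second tends to stay unreacted below roughly 100 mM cysteine, so raise the cysteine as well as the salt.

First remove excess dicyanopyridine reagent by exchanging into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl. Save a little as a mass reference.

Next, incubate 50 µM protein in that buffer with **0.5 M cysteine, keeping NaCl at 300 mM, for 30 minutes** at 25 °C. Include 10 mM TCEP to stop cystine precipitating, and bring the mixture to pH 7.5. Both nitriles react on GB1 under these conditions, and the recipe works for ERp29 and maltose binding protein too.

Then compare the intact mass with your reference. You want an increase of 208 Da, whereas 104 Da means a half-built tag.

Book the mass spectrometer for Wednesday afternoon, and move on to NMR buffer and terbium once you see the double adduct.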